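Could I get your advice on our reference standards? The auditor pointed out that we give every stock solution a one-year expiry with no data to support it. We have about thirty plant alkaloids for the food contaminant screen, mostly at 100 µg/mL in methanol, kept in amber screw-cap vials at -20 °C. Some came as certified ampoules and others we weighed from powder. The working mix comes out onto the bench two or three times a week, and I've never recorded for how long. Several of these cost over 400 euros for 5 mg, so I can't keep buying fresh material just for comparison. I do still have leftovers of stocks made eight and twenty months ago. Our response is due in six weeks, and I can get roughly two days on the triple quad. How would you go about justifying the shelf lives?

I'd compare your eight- and twenty-month stocks against fresh ones, using remaining powder or unopened ampoules. Where you have neither, group by chemical class and buy only the least stable representative. Supplier expiries only cover unopened ampoules.

On day one, run six alternating injections of old and fresh dilutions with internal standard, setting acceptance beforehand at ±10%. Passing at twenty months supports a year, while passing only at eight supports eight months.

On day two, test working mix left out for 8, 24 and 72 hours against a frozen aliquot, and your current mix against a fresh one.

Send the auditor those results, provisional expiries for untested compounds, and a retest schedule. From now on, use single-use working aliquots and weigh stock vials, since evaporation can mask degradation.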